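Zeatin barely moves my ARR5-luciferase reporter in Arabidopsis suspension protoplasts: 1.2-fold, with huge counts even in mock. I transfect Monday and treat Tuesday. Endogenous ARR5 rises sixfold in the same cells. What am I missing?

My best bet is that luciferase made overnight is burying the response, so transfect in the morning and treat the same day. The sixfold rise in endogenous ARR5 shows that your zeatin and signaling work. But transfected cells carry many promoter copies, and their basal output has all night to accumulate, so a few hours of induction adds little to the total.

First rule out detector saturation, since that takes five minutes. Dilute mock and treated samples tenfold and reread. If counts fall less than tenfold and the ratio opens up, lower the gain or keep diluting. Also make sure no bright constitutive control sits beside your mocks.

If the reading is linear, split your next transfection between Monday and Tuesday treatments. For Monday's half, add 200 µM D-luciferin about six hours after transfection and read a baseline for an hour. Then add 1 µM trans-zeatin or solvent and read every five minutes for up to ten hours, expecting a peak one to two hours after treatment. If you use lysates, skip the live readings and harvest around that peak. The best rest may differ in your culture, so try four and eight hours too, and pick the clearest separation from mock relative to replicate noise.

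If mocks stay high, compare your usual amount of reporter with a fifth and a twentieth, keeping total DNA constant with empty vector and including a Renilla control. If you read live and need to keep Tuesday, try adding luciferin on Monday evening. Luciferase activity turns over faster with substrate present, so the signal may better reflect new synthesis, but check it against a same-day run.

Next I'd consider background cytokinin, if your culture medium contains kinetin or BA. Wash well and rest the cells in hormone-free buffer. It's unlikely to be the whole explanation, given that the native gene still responds.

If the ratio stays flat, co-express a type-B regulator such as ARR2 as a positive control, since the reporter alone can respond weakly even with good timing. If that fails too, suspect the construct. A nearby 35S enhancer, often on a binary vector's selection cassette, can drive high constitutive expression, and a short promoter fragment may lack response elements. Sequence the plasmid and run luciferase qPCR an hour after treatment, with thorough DNase digestion and a no-RT control because plasmid carries over. Induced transcript points back to accumulated protein, while flat transcript points to the construct or its copy number. In that case, move the promoter into a small backbone without 35S, and run TCSn-luciferase alongside as a positive control and fallback.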